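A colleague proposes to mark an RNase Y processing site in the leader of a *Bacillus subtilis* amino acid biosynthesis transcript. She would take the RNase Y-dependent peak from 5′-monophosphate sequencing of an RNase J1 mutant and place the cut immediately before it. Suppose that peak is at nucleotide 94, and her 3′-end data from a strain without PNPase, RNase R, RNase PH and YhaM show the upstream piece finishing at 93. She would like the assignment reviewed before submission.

The assignment would be sound. The question for a reviewer is whether the captured 5′ end is the one that the nuclease made.

There are cuts in this background for which it is not. In *B. subtilis* lacking RNase J1, the nuclease EndoA and the self-cleaving glmS ribozyme leave 5′-hydroxyls that adapter ligation cannot capture. Their monophosphate peaks turn up two nucleotides downstream, and sometimes farther for EndoA. Placing a cut immediately before one of those peaks names the wrong bond.

Her data would already exclude such a displacement. The upstream piece, mapped in a strain missing four enzymes that degrade RNA from the 3′ side, finishes at 93. The downstream piece begins at 94. Had the downstream end moved, by any mechanism, there would be unaccounted nucleotides between them, and there are none. This also fits RNase Y, which produces a ligatable 5′-monophosphate directly.

No adjustment or further experiment is needed. She should mark the cut between 93 and 94, cite the two abutting ends as her evidence, and submit.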